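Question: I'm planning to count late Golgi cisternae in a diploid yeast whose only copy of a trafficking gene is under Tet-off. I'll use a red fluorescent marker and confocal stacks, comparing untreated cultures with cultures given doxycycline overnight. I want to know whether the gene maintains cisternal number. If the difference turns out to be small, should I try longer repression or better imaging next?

Best answer: Look first at your baseline, which is a heavily engineered sample. When preparing a control moves it toward the treated state, less range remains for the treatment to show itself. DNA damage assays meet this in airway cultures: repair inhibitors added to expose a chemical's damage can raise damage in the controls too. Why those cultures are so susceptible is unknown.

Your promoter swap and missing allele could likewise have depleted cisternae before any drug arrives. You would count only the further loss and underrate the gene.

Such strains can be partly defective without repressor, even when transcript and doubling time look normal. So next, count cisternae in the wild-type parent, your strain, and your strain with a native-promoter copy added back, each with and without doxycycline. Report untreated/wild type, repressed/untreated and repressed/wild type, correcting for any drug effect on the parent. A low untreated count that the add-back rescues implicates the gene even if repression changes nothing.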